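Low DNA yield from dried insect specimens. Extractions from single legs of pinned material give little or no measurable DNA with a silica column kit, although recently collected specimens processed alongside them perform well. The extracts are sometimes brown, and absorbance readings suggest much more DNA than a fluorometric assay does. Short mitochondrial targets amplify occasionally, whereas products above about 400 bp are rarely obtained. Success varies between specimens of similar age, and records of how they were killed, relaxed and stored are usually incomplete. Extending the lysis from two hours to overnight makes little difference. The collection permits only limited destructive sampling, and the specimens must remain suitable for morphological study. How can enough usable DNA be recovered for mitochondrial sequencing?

The best route is to extract with a method that retains very short DNA, then sequence shotgun libraries. Pinned specimens often contain mostly fragments under 150 bp, which explains the failed longer PCRs and why extra lysis does not help. Trust the fluorometer, since pigments inflate absorbance.

There are three likely limitations, in this order:

- Short fragments are being lost on the column. Use an ancient DNA protocol, such as Dabney binding buffer (guanidine hydrochloride and isopropanol) at about ten volumes with MinElute columns. Elute twice in 15 to 20 µl, using low-bind tubes.
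- One leg provides too little tissue. With the curator's agreement, soak the whole specimen or detached abdomen in a mild proteinase K buffer at 37 to 56 °C for 2 to 16 hours, then rinse in ethanol, dry and remount. Photograph it first and trial expendable material, because colour and setae can suffer. For scaly, hairy or fragile insects, keep to a crushed leg.
- Brown material is inhibiting the enzymes. Add a column wash, include about 0.5 mg/ml BSA in PCRs, and try fivefold or tenfold dilutions.

To distinguish inhibition from lack of template, spike some extract into a working control PCR. If the control fails, repurify. If it amplifies, the problem is template quantity or length.

Prepare indexed libraries without shearing, preferably by a single-stranded method such as the Santa Cruz Reaction. Even unmeasurable extracts often work. Start with 2 to 5 million read pairs each, and use the mitochondrial fraction to decide between deeper sequencing and bait capture. Map to a close relative, remove duplicates, allow for terminal deamination, and aim for at least 10 to 20-fold coverage.

If only a barcode is needed, overlapping 100 to 200 bp amplicons are cheaper. Either way, include blanks and work away from fresh specimens and PCR products, which easily swamp old DNA. Since age predicts success poorly, screen several specimens per species where permitted.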